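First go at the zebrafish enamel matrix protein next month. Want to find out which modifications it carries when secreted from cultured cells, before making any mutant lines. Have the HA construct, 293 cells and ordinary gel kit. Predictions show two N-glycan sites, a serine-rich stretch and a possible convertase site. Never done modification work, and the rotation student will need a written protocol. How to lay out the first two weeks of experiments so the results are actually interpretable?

Use week one to establish secretion and week two to test the modifications, separately and together. First check that HA sits after the signal peptide, and note which cleavage fragment would retain it.

1. On days 1 and 2, seed six-well plates and transfect about 2 µg per well, including empty vector.
2. On day 3, switch to serum-free medium, with or without 25 µM of the convertase inhibitor known as furin inhibitor I.
3. On days 4 and 5, collect medium and cells. Clear the medium, add EDTA-free protease inhibitors, concentrate tenfold, exchange into Tris saline, freeze aliquots and blot both fractions. A larger product with inhibitor suggests convertase cleavage.
4. On days 8 and 9, compare mock, PNGase F and Endo H digests of denatured medium for an hour at 37 °C, adding 1% NP-40 first to counter the SDS. A PNGase shift indicates N-glycans, and Endo H resistance indicates Golgi processing.
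5. On days 10 to 12, take both mock-digested and PNGase F-digested medium and compare mock, lambda phosphatase, and lambda plus phosphatase inhibitors for 30 minutes at 30 °C with manganese. Run all six side by side. N-glycans may hide a phosphatase shift, so the key comparison is PNGase F alone against both enzymes. Repeat positives using an independent transfection.

Order the enzymes now, with RNase B and casein as positive controls. Have the student record the expected bands before each gel.

No shift, even after deglycosylation, does not exclude phosphorylation, so follow up with Phos-tag, FAM20C coexpression or mass spectrometry. The serine-rich stretch could also carry O-glycans. Confirm sites with point mutants in cells before making fish.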